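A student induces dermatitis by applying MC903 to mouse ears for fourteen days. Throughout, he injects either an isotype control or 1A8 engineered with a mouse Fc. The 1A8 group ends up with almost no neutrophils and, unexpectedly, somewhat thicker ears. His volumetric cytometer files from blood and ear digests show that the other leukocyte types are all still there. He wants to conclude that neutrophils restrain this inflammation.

**1. What else could explain the thicker ears?**

The antibody may have added inflammatory cells. Repeated murinized 1A8 can boost monocytes in the circulation and in inflamed skin even as neutrophils disappear. Finding every cell type present does not exclude that. The rise is thinly documented and is not proven to thicken skin, so he must test this alternative.

**2. What should he extract from his files?**

He needs absolute neutrophil and monocyte numbers per microliter and per ear, gated without the antibody-masked Ly6G. Proportions would grow merely because neutrophils left the denominator. He should calculate 1A8-to-isotype ratios and ask whether the monocyte confidence intervals exclude a meaningful change in either direction.

**3. What must he do if monocytes are up?**

He should rerun the experiment using, for example, the less potent rat 1A8 and its matched control, confirming that neutrophils stay low and monocytes stay level. If that check fails, he can try genetic neutropenia. Thicker ears under a validated second regimen would support his conclusion. Otherwise, he cannot tell whether deeper depletion or additional monocytes produced the original difference.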